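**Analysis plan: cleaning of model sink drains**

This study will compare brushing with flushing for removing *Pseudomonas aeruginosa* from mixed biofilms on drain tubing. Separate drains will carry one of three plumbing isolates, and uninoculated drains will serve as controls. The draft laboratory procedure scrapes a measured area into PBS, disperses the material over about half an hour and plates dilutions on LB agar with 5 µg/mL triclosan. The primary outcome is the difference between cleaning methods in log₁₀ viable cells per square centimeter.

The usual analysis would take these counts at face value and assume that any plating loss cancels between groups. It may not. PBS exposure of this length can keep living *P. aeruginosa* from forming colonies on LB-triclosan, to a degree that depends on the isolate and apparently on plating density. Sparse samples could therefore exaggerate the benefit of cleaning.

We will instead plate PBS suspensions on Vogel–Bonner minimal agar without triclosan. The fallback will be triclosan plates with cool LB broth replacing PBS at every stage.

Neither option is established for drain biofilms. We will first process three independent cultures per isolate in each liquid under study conditions, and require selective counts close to those on plain LB. Spiked scrapings will test recovery from biofilm material, and control drains will show whether other organisms grow.

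Dilution series must decline about tenfold per step. We will calculate CFU/cm² as colonies × dilution factor × suspension mL ÷ (plated mL × scraped cm²), then compare log values between methods, adjusting for isolate. No fixed recovery correction will be applied.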